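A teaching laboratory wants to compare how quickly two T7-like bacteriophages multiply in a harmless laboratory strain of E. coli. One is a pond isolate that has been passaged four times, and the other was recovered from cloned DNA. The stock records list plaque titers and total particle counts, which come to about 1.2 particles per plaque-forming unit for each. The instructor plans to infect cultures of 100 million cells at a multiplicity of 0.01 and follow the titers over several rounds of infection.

The design follows from how particles distribute themselves among cells.

Let m be the infectious units added per cell, and let r be the number of defective interfering particles accompanying each unit. With random adsorption, the number of interfering particles reaching a cell is Poisson distributed with mean r × m. The chance of receiving none is exp(−r × m), so the fraction of initially infected cells exposed to interference is approximately

f = 1 − exp(−r × m).

When stocks have different histories, r is usually unknown and may be large in one of them. A hypothetical r of 30 gives f of about a quarter at m = 0.01, which could make a healthy strain look weak. That possibility is the reason to compare such stocks over several doses, down to 0.001.

Here, however, the particle counts put a ceiling on r. Of every 1.2 particles, one forms a plaque. Even if all the remainder interfered, r would be 0.2, giving

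f = 1 − exp(−0.002) ≈ 0.2%.

A twofold undercount would raise this only to between 1% and 2%. Neither stock holds a hidden excess of particles, and the planned single dose is appropriate.

1. Divide one exponentially growing host culture into at least three flasks per phage.
2. Add m × cells, which is one million plaque-forming units per flask, and titer the inocula to confirm the input.
3. Incubate the flasks together, sampling immediately and every five to ten minutes until lysis.
4. Remove cells promptly and titer all samples by the same procedure.
5. Compare log titers over time, treating samples from one flask as repeated measurements.

A reproducible separation before the host cells run out can be read as a growth difference between the phages under these conditions.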